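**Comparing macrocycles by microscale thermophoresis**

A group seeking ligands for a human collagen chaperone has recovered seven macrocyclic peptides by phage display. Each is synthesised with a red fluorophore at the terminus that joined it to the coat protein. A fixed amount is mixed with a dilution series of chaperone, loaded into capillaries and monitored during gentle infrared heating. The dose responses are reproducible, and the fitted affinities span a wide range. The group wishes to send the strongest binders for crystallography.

Thermophoresis follows the fluorescent molecule, so each affinity belongs to a conjugate. The former fusion site is not automatically a harmless place for a fluorophore. A dye might clash with the target or change the ring's conformation, and multivalent display might have concealed an attachment penalty. The best peptide can thus appear around a hundredfold too weak, and repeating the run will reproduce the error. Proceed as follows.

1. Suspend all rejections based on one labelled form, particularly for peptides without relatives among the hits.

2. Obtain each peptide unlabelled and labelled at the opposite end, with a short spacer and no other changes. If only one extra synthesis is affordable, make the unlabelled peptide.

3. Titrate chaperone into each conjugate, held at the lowest concentration giving a reliable signal. Fit the response as baseline + amplitude × f, with f = [S − √(S² − 4RL)]/(2L). R denotes total chaperone, L denotes total conjugate, and S = R + L + Kd. Suspect the dye when the two positions differ by much more than repeats do.

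4. Measure the unlabelled peptides, which is the decisive step. Use surface plasmon resonance (SPR), or compete them against a conjugate that is 50–80% bound. For competition, solve R = r + Lr/(Kd + r) + Ir/(Ki + r) for free chaperone r at each total competitor concentration I, and fit Ki using f = r/(Kd + r). Use that conjugate's own Kd.

5. Turn to SPR if competition values cluster near the chaperone concentration, or if a peptide displaces nothing and might occupy another site.

6. Rank by unlabelled affinity. Keep conjugates that agree within a few-fold as probes, and measure again whenever the cargo changes.

This precaution rests on limited evidence from polarisation assays. How frequently it matters is unknown, and steps 3 and 4 reveal whether it does for a given peptide.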